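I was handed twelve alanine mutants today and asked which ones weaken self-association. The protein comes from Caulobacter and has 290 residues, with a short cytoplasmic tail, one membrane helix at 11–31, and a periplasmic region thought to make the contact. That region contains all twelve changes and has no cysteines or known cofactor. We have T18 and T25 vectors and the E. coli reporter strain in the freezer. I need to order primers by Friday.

My instinct is to clone the whole gene and preserve topology. But what would twelve blue spots tell me? Confinement in the membrane, or a host protein holding the copies together, might keep even poor binders positive. I need a construct whose signal depends on the domain's own affinity.

So my main construct will be residues 30–290, with no export signal, deliberately left in the cytoplasm. I won't trim further, because the stretch beside the membrane could be the interface. T18 and T25 go on the N-terminus, and each alanine goes into both fusions.

Wild type must first turn convincingly blue against empty vectors. If it doesn't, I'll switch to crosslinking the intact protein. If it does, I'll spot the mutants beside it and blot any pale ones, since degraded protein would look the same.

I'll make the full-length set for comparison, but blue there won't cancel a loss in the soluble version. This strategy hasn't been tested widely, so I should also crosslink a few affected and unaffected mutants as full-length proteins in cells.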